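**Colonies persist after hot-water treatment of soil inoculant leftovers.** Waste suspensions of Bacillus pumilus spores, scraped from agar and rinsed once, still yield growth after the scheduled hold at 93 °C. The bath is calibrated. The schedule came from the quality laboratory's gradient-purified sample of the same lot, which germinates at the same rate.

Measure the kill time on the waste itself. Crude Bacillus spores, particularly from plates, can outlive purified ones in wet heat despite identical germination, core water and calcium dipicolinate. This is unconfirmed for your species, so heat the laboratory sample alongside at an equal count.

Plate survivors at intervals until the waste reaches your required reduction. Add warm-up time and a cushion for lot variation, then confirm using that waste at the container's coldest point. Retest whenever rinsing changes, and use your approved disposal route meanwhile.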